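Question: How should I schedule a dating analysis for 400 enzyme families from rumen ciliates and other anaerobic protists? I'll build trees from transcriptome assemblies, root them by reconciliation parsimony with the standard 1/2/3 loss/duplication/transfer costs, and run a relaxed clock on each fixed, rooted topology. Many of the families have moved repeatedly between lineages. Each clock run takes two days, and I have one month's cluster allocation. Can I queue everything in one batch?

Best answer: Your expensive step takes on trust a direction of time that was inferred by tallying events. Such tallies can lose track of the true beginning when there has been much sideways movement, possibly because that movement can excuse a wrong beginning so easily.

In prokaryotic gene trees, abundant transfer shifts reconciliation roots out toward the leaves, and inaccurate topologies add further error. That is only a suspicion for protists, but you have repeated transfers, and partial transcripts could weaken your trees. A clock run cannot move a fixed root, so you might spend the month dating clades that never existed.

Reserve the first few days for rooting. Give every tree a minimal ancestor deviation (MAD) root, and count transfers per leaf against the species tree. Provisionally keep MAD above about 0.05. Below that, use reconciliation at 1/2/5, since dearer transfers give better roots in prokaryotes, however tempting it is to discount them. Next, simulate a small set of families with your levels of transfer, missing sequence and rate variation, the last being MAD's weakness. Rebuild their trees and see which method lands nearer the known roots. Adjust the cutoff accordingly, and only then submit the batch.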